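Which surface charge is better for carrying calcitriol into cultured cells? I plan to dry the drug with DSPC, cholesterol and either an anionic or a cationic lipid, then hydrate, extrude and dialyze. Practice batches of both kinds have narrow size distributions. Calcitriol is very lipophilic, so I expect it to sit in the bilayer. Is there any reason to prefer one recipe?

For loading, the main phospholipid matters far more than charge. Either recipe will lose about 98% of its calcitriol during extrusion and dialysis, despite the drug's lipophilicity. Swap saturated DSPC for unsaturated DOPC and you should keep about 60%, roughly thirty times as much. Size and zeta potential hardly change, so they will not reveal the difference. Support for the exact percentages is limited, so check yours by reversed-phase chromatography, dividing total drug after dialysis by total drug before extrusion. Always dose from the measured final concentration.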